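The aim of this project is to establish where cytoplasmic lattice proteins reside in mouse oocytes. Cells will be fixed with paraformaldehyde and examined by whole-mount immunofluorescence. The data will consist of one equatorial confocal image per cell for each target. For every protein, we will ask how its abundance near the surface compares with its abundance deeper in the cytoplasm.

The main analysis will include only cells that proceed directly from fixation, permeabilization, and brief blocking washes into a one-hour, room-temperature primary incubation. Secondary labeling will also last one hour. We will avoid the customary overnight primary because prolonged processing can produce an artificial cortical ring of PADI6 or MATER. Overnight blocking or storage before staining is excluded for the same reason.

The endpoint will be mean cortical intensity divided by mean non-nuclear interior intensity, taken from profiles across unsaturated images. A value near one, as expected at the germinal vesicle stage, indicates an even distribution.

Support for this precaution is limited to few proteins, and experience elsewhere is inconsistent. For each target, we will therefore run a parallel group that spends a night in buffer before identical staining. An increase in the endpoint will mark that target as sensitive to delay. Co-stains cannot replace this control, since other markers may look normal regardless. Any claim of cortical localization will also require agreement with sectioned material.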